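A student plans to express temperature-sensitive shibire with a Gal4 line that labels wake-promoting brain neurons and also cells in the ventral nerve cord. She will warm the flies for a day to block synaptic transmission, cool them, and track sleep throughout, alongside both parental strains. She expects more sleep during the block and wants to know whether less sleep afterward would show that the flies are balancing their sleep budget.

**1. Would that pattern establish compensation?**

No. The phases could need different cells, which parental strains cannot reveal. This happens with dTrpA1 activation of at least one sleep-promoting driver in male Drosophila in constant darkness: tsh-Gal80 suppresses cord expression and abolishes the later drop, while sleep induction remains. Whether silencing behaves similarly is unknown, so she should test her line.

**2. What should she add?**

She should run shibire flies with and without tsh-Gal80 together, each with parental controls, through baseline, block and recovery days. A GFP reporter imaged at matched settings will show whether the cord is suppressed and the brain spared. She then subtracts baseline and compares the genotypes directly, once for the block and once for recovery.

**3. How should she decide?**

She first requires similar sleep gains, since a smaller gain could itself explain a smaller drop. If the drop is then unchanged, she keeps homeostasis as a candidate. If it diminishes, she reports a contribution from Gal80-sensitive cells and withdraws the drop as evidence of brain-driven compensation.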